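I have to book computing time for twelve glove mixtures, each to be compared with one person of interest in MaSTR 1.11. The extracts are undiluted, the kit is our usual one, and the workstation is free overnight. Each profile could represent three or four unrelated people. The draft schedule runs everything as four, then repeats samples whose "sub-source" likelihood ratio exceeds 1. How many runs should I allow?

The total depends on a filter, and the filter depends on a structure that we would be assuming. Tell a model that something exists and it will supply values for it, at the expense of the answer. Force-probe measurements on arteries show this: fit a surface coat to bare cells and out comes a coat length, making patchiness look like thinning.

Any three-person glove would likewise be given a fourth wearer. The "sub-source" figure is the Simple LR, which probably profits from that spare wearer by matching different components at different loci. Though the evidence is slim, I should expect it to exceed 1 for non-contributors on those gloves. We would spend our repeats on false inclusions, and might mistake their reproducibility for confirmation.

I'll base the schedule on the Overall LR. It carries the "sub-sub-source" label, but it averages whole-profile ratios across positions, addresses whether the person contributed at all, and stays below or near 1 for non-contributors when overcounted by one. Running only three risks excluding real donors, so each glove gets both counts, in duplicate, with repeats expected to agree within about tenfold. I'll book 48 runs.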